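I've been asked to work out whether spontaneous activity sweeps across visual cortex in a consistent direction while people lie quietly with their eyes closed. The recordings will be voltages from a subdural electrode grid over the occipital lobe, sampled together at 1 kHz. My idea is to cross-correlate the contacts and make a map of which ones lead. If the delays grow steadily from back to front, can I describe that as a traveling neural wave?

Lag maps make me think of resting fMRI, where regional differences in vascular response timing can produce much of the pattern in healthy visual cortex, even after global signal regression. Results there differ between labs, so with BOLD I would check against a task that drives the region all at once.

But these contacts record voltage. Neither a slow vascular response nor blood transit stands between the neurons and my measurement. I'll cross-correlate as planned, fit delay against position, and report a steady gradient as a traveling wave.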